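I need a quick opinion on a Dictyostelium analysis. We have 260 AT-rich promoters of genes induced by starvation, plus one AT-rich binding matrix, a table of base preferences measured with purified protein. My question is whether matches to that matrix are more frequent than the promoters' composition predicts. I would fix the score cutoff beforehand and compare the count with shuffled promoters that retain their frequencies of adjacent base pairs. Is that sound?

Yes. Matching the background to the promoters causes trouble during motif discovery in mouse olfactory receptor genes, where the program MEME overlooks a real AT-rich homeodomain motif that a genome-wide promoter background reveals. Your matrix is already supplied, so nothing has to be discovered, and composition is exactly what you want to control for.

Make 10,000 dinucleotide-preserving shuffles of the set and scan each at your cutoff. If k shuffled sets reach or exceed the real count, report p = (k + 1)/10,001. Proceed with your matched control.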